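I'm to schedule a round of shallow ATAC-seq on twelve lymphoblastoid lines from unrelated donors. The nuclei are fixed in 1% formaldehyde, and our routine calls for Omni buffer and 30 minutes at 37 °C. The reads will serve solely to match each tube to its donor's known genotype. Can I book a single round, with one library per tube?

I'd be applying a setting meant for fresh material to treated material, which may work best elsewhere and so be underrated. Some DNA-based sensors likewise look dead at one temperature and respond at another, probably because the strand's starting shape changes.

The effect should be present here. Fixed nuclei give about 1.5 times the transcription start site enrichment at 55 °C that they give at 37 °C, the opposite trend to native nuclei. For a promoter map, I'd want the hotter reaction despite its extra mitochondrial reads.

But I'm only asking whose DNA this is. Temperature shifts where reads fall, and cannot change the alleles that a donor carries. Unrelated people differ at plenty of sites inside and outside promoters, so a flatter profile identifies the same person. I'll book one round, make one library per tube at 37 °C, and match genotypes as usual.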